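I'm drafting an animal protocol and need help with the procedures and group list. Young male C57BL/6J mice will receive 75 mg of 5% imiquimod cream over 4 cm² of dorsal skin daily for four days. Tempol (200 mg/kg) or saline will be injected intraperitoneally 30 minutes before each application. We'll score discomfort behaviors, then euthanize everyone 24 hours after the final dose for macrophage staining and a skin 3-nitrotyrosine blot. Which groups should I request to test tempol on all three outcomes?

The 24-hour gap between the final dose and euthanasia is the line to change. With this regimen, tempol brings the 3-nitrotyrosine signal down within half an hour, but a day later it has returned to the diseased level. You could see fewer macrophages and less discomfort while missing the blot effect entirely, and then need an amendment and more mice.

Request an imiquimod plus tempol group and an imiquimod plus saline group for collection about 30 minutes after the day-four injection, along with healthy controls. Retain your two 24-hour groups for behavior and macrophage staining. Their skin can also address persistence of the blot effect. Calculate numbers for each terminal time separately, as one animal cannot supply both.

The procedure could read: "Animals assigned to early collection will be euthanized approximately 30 minutes after their final tempol or saline injection. Injections will be staggered so that this interval is equal for all animals. Time since the most recent cream application will be matched between groups. Dorsal skin will be excised and snap-frozen immediately."

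Under tissue analysis, state that skin will be homogenized in 50 mM Tris pH 6.8, 10% glycerol and 2% SDS containing protease and phosphatase inhibitors. Specify 50 µg of protein per lane, PVDF membranes and a 5% skimmed milk block. Detection will use mouse anti-3-nitrotyrosine clone 39B6 (1:500, overnight, 4°C), anti-mouse IgG (1:2000) and chemiluminescence. Define the outcome as the ratio of whole-lane intensity to GAPDH intensity, with each tempol group compared against saline animals collected at the same interval.

For the committee, justify the added animals by explaining that the marker's response is gone by the next day. Submit five groups: healthy controls, tempol and saline at 30 minutes, and tempol and saline at 24 hours.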